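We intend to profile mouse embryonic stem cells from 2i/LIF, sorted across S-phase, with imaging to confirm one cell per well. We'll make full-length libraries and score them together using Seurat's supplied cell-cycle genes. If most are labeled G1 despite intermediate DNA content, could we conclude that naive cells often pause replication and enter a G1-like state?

Best answer: Many readers will suspect doublets, but your imaging takes care of those.

What concerns me is inferring a new state from failure to match a reference drawn from different biology. A nonmatch can reflect the limits of the reference, and offers no positive evidence about the sample.

For Seurat, that reference is human tumors, and G1 means nothing more than two negative scores. You could end up describing ordinary replicating cells as paused.

A G1 majority can occur in ordinary S-phase cells of this kind, so exceeding the quarter predicted by zero-centered scores is no discovery. Marker mismatch across species or cell types is probably behind it. The handful of S and G2/M calls mark early and late S.

Pausing would need a direct test, such as EdU incorporation. For staging, replace imported markers with ones derived in your cells. Sequence DNA and RNA from each, use G1 controls to call replicated bins, and keep cells that are 10–90% replicated. Fit expression to that percentage, and order the cells using genes that pass a false discovery rate of 0.01–0.05.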